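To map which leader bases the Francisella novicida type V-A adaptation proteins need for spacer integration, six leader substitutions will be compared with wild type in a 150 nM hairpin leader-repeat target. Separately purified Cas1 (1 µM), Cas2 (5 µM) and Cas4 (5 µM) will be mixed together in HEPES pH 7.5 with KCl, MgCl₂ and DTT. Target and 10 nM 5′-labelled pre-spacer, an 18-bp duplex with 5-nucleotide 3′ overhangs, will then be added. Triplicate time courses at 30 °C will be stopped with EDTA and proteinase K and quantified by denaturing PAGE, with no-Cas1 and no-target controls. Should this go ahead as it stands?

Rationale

The comparison requires that differences in labelled product reflect the leader sequence, so the relevant concerns are those that could abolish integration or make every target look alike.

Cas4 is the first candidate, because it is a nuclease present in large excess over the pre-spacer. However, the substrate already resembles a processed intermediate, with short 3′ overhangs and an overall span of 28 nucleotides, close to a natural spacer for this system. Integration should therefore not depend on a slow trimming step. Appreciable degradation would appear on the gels, including in the no-Cas1 and no-target lanes, and the same protein mixture serves all seven targets. Mixing the proteins before adding DNA also allows them to associate, and nothing stated calls for a preformed, purified complex.

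A second possibility is that integration at the spacer end of the repeat conceals a defect at the leader end. With a labelled pre-spacer and a hairpin target, however, attack at the two junctions attaches the label to different lengths of target DNA. Denaturing PAGE separates products by exactly this property, so site choice can be read alongside yield. A missing host bending factor is similarly unpersuasive, since dependence on IHF belongs to particular type I systems and cannot be assumed for type V-A. The wild-type reaction will show directly whether these components suffice.

The remaining concern is saturation, since abundant protein might drive even a poor leader to the same final yield. That would undermine a single endpoint, but triplicate time courses reveal slower approaches to a plateau. Target is also in fifteenfold excess over pre-spacer, so its depletion will not distort the rates. A small affinity change could pass unnoticed, which is acceptable when the aim is to identify bases that integration needs. EDTA and proteinase K should stop each sample promptly and release the bound DNA.

The experiment should go ahead as written. Confidence is fairly high that it will distinguish required leader positions from dispensable ones.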